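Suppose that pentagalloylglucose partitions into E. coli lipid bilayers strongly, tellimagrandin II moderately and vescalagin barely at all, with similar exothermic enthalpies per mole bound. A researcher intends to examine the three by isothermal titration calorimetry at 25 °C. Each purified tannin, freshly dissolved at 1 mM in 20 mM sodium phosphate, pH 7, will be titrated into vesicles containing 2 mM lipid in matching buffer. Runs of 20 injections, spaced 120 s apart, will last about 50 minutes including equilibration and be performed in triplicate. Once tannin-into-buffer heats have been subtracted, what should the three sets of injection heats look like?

Each injection's heat is the amount of tannin entering the bilayer multiplied by the molar enthalpy. With similar enthalpies, the heats will therefore follow the extent of partitioning. Tannins can oxidise at pH 7, but fresh solutions should change little in 50 minutes at 25 °C, and any small background heat is largely shared by the blank.

Pentagalloylglucose should give the largest exothermic heats, diminishing over successive injections as the membrane becomes loaded. Tellimagrandin II should give smaller exothermic heats that decline more gently. Vescalagin should give a nearly flat series close to zero. All three replicates should show the order pentagalloylglucose > tellimagrandin II > vescalagin.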